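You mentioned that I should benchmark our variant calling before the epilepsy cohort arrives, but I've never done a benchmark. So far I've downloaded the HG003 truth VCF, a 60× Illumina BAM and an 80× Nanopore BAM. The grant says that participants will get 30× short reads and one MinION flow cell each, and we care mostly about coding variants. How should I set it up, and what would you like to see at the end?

First downsample with samtools view -s to match the cohort: 30× Illumina and about 5× Nanopore, since a MinION flow cell typically yields 10 to 20 Gb. Add 3× and 10× to cover poor and good runs, and check that the chemistry matches ours.

Download the truth set's confident-region BED, confirm that everything uses the same reference, and run our pipeline on Illumina alone and with each Nanopore depth. Score with hap.py inside that BED, using the GIAB coding and difficult-region stratifications. Debug on chromosome 20 first.

I'd like one table of precision, recall and error counts for SNPs and indels, genome-wide and coding, plus runtimes and a list of poorly covered epilepsy gene exons. That will show whether the flow cell helps for small variants and what we'd miss. Shallow, noisy Nanopore reads can blur good Illumina evidence, especially for indels. That may not hold for our chemistry and caller, so check, and choose Illumina alone unless combining reduces coding errors.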